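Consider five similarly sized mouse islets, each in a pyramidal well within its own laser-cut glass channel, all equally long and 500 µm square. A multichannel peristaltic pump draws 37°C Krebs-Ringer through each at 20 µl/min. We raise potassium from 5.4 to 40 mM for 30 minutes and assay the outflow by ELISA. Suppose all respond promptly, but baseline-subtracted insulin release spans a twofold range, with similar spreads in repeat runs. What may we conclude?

The first thing I would weigh is whether your islets see different stimuli. A 500 µm square channel holds 0.25 µl per millimetre, so at 20 µl/min the fluid moves at about 1.3 mm/s and clears a few centimetres in under half a minute. Exchange within a well is slower, but potassium diffuses a few hundred micrometres in roughly a minute. Variations in laser cutting or islet position might therefore shift onset by tens of seconds, which is small against 30 minutes. A twofold difference would need a long delay or a much weaker stimulus, and the prompt responses argue against both, especially as 40 mM is strongly depolarising.

Flow also affects the readout, because the same secretion gives a lower concentration in a faster stream. However, matched peristaltic lines typically differ by roughly 5–10%, and you would need something near twofold to explain your spread. Weighing the collected fractions would let you correct that small contribution. A persistently faulty channel is unlikely, and would show up as the same position ranking high or low with different islets.

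Size deserves a little more care, since a 10% difference in diameter means about 33% in volume. Explaining the whole range would take about 26% in diameter, which should be visible among islets selected as similar. Residual differences in size and beta-cell number probably contribute some of it, but those belong to the islets themselves.

You can reasonably conclude that individual, similarly sized mouse islets differ by about twofold in potassium-evoked insulin release under these conditions, with the fluidics making only a minor contribution. Report this as variation per islet. It does not establish differences in glucose sensing, which potassium largely bypasses, or in secretion per beta cell. Normalising to each islet's insulin content would show how much reflects stored insulin and how much the fraction released.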